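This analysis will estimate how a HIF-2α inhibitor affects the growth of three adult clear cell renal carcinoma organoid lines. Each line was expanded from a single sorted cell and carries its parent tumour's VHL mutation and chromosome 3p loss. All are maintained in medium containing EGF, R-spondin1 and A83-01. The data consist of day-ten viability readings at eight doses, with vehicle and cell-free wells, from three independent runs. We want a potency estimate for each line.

R-spondin1 and A83-01 are a concern when a culture contains normal kidney epithelium, which they can help to outgrow the cancer. These lines each descend from one cell with the tumour's alterations, so there is no normal population to favour. We will therefore keep the medium and analyse the readings as usual. We will subtract the cell-free background, normalise to vehicle and fit a four-parameter logistic curve for each line and run. We will report maximal inhibition and, where the curves support it, the geometric mean half-maximal concentration with its range across runs.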